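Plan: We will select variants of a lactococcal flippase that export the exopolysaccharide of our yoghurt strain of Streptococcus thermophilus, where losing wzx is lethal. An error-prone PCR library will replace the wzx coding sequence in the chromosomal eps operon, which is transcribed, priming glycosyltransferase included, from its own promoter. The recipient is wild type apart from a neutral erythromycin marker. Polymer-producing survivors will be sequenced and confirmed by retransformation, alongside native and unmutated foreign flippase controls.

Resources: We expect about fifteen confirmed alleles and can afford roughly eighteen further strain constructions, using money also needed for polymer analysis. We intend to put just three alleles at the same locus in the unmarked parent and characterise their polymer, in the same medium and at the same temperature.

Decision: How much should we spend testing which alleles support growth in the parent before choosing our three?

Our selection strain and the parent differ only by the erythromycin marker, so a separate growth screen would pay off only if that marker changed which flippases work. Every confirmed allele will already have supported growth from the same chromosomal position, in the same medium and at the same temperature.

A resistance cassette can drive neighbouring genes from its promoter or interrupt their transcription. That would matter if it set the level of the flippase or the priming glycosyltransferase, because a weak flippase might cope with a reduced supply of lipid-linked units and then fail at the full supply. But our operon, priming enzyme included, runs from its own promoter, and the marker is neutral. The usual erythromycin resistance proteins also methylate the ribosome, which can affect translation, but we have no reason to expect a neutral marker to move an allele from viable to lethal that way.

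The more serious way to be fooled is for a cell to survive by shutting down polymer synthesis, so that it no longer traps the lipid carrier needed for its wall. Requiring polymer production excludes a complete shutdown. A partial shutdown or a helpful mutation elsewhere could pass that test, but would not follow the allele through retransformation. Sequencing will show that the variant has replaced native wzx, and the unmutated foreign control will show whether the mutations were needed at all.

We therefore expect, with high confidence, that confirmed alleles will support growth in the parent. They may differ in polymer yield or chain length, but a growth screen would tell us little about either. Moving all fifteen would use twelve constructions beyond the three we need, largely to repeat a result we already have, and would take that money from the analysis that can reveal such differences. Building the three strains also tests their growth directly, and an unexpected failure would cost us just one replacement construction.

We will spend nothing on a separate screen. We will choose three alleles from the sequence and retransformation results, put them into the parent, and keep the remaining money for polymer analysis.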